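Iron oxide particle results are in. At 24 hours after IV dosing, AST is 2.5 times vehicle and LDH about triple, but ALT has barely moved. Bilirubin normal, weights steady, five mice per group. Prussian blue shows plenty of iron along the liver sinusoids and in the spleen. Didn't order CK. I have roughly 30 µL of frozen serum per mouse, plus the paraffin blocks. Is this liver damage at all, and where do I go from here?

Probably not meaningful hepatocyte damage, since ALT should have risen too. My first suspect is hemolysis, from collection or the particles, which raises both AST and LDH. Next comes muscle injury from restraint or cardiac puncture, then Kupffer cell stress. Sinusoidal and splenic iron is normal clearance.

Check the serum for pinkness and scan 2 µL on a NanoDrop for hemoglobin peaks at 414, 541 and 576 nm. Then run CK on a diluted aliquot. Spike vehicle serum with particles to exclude assay interference.

From the blocks, get H&E, F4/80 and cleaved caspase-3 to see whether hepatocytes or macrophages are dying.

If it remains unclear, repeat with gentle vena cava draws at 6, 24 and 72 hours, adding liver-selective GLDH. Run that serum fresh, because freezing lowers LDH.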